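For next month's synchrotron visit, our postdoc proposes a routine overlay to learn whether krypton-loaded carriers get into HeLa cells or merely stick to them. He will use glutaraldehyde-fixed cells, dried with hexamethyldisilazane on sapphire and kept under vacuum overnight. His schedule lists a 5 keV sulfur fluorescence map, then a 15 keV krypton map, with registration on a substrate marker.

Even after overnight desiccation, such cells can seem to get smaller during a 5 keV scan. His schedule could therefore make stuck carriers look engulfed, an error that marker registration leaves intact. Beam damage and drying on the stage are both unconfirmed explanations. As the outcome varies by laboratory, he should measure mapped cells and unexposed ones on the stage, beforehand and afterwards. Leading with krypton has no proven edge, but it works and costs little. I recommend approval with the 15 keV map first and the outline last.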